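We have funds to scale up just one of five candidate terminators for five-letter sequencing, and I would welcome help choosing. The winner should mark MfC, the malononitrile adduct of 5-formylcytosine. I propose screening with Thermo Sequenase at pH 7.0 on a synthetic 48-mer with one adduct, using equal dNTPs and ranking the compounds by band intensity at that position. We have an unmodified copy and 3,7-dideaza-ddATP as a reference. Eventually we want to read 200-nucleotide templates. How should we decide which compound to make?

Your proposed ranking gives credit for bands that a compound did not produce. Thermo Sequenase incorporates both A and G opposite MfC and pauses when it incorporates A. Even an inactive candidate will therefore appear to stop some strands at the right place. Lower that background before you compare anything.

First, replace the equal dNTPs with a master mix giving 150 µM dGTP, 37.5 µM dATP and 75 µM each of dTTP and dCTP. Although the adduct is known to read as T, it is favouring G that improves read-through.

Second, assemble 10 µL reactions at pH 7.0 containing 4 pmol template, 3 pmol labelled primer and 2 U enzyme. Run a concentration series for each candidate, and include 112.5 µM 3,7-dideaza-ddATP as the benchmark. Add a reaction with no terminator for every gel, since the new mix leaves some stalling. Repeat the set on the unmodified copy.

Third, incubate at 60 °C for two hours and separate the products under denaturing conditions. Divide the signal at the adduct by the total in its lane, then subtract the corresponding fraction from the terminator-free lane. Drop any candidate that fails to rise clearly above that background.

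Fourth, look for termination at ordinary bases, especially template T. Where it occurs, move down the concentration series and see whether the MfC signal survives once the unwanted bands fade.

Fifth, prepare for the 200-nucleotide templates, where the same mix may also reduce pausing. Extend modified and unmodified versions without terminators, using both this mix and 75 µM of each dNTP. Retain the G-rich version if the MfC-specific stall falls relative to full-length product. If a strong stall persists and mass spectrometry confirms an inserted A, a dATP:dGTP ratio below 1:4 might help.

Spend the funds on the compound with the largest background-corrected MfC signal at a concentration that leaves ordinary bases unmarked.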